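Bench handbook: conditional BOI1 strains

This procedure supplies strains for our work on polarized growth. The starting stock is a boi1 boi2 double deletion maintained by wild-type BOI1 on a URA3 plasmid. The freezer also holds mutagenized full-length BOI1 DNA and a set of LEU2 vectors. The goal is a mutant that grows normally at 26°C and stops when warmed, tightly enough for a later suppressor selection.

1. Build the library in a centromeric LEU2 vector and shuffle on 5-FOA at 26°C. Plasmids have yielded BOI1 alleles where integration has not, perhaps through slightly higher expression.
2. Put a thermometer on each shelf, because two degrees can reverse the phenotype.
3. Replicate many thousands of colonies to 26°C, 35°C and 37°C, and read them on day two. **Let 35°C decide.** Mutants that stop there can grow again at 37°C, so the customary 37°C test misses them. A heat-induced rise in PI(4,5)P2 is the suspected reason.
4. Compare dilutions of each hit with the parent across the range to establish its restrictive temperature. Never assume that hotter is tighter.
5. Check wild-type rescue, sequence, and rebuild on a centromeric vector to show that the mutation is responsible.
6. Profile every new construct, since truncation can change the pattern.
7. Select suppressors at the confirmed temperature beside empty vector, which exposes false rescue from an overheating incubator.

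This behavior is known from one strain background, so verify it in ours.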